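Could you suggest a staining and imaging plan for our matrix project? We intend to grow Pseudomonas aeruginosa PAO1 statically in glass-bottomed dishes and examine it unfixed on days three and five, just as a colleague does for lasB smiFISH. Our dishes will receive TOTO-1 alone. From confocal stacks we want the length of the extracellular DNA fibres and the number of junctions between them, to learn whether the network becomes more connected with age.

Stain the biofilms as they are. Your colleague's protocol may include partial DNase I digestion, because lasB probes do not label the fibres of mature static PAO1 biofilms without it. You are using only TOTO-1, which stains intact fibres, and no RNA probe has to bind. Digestion can also leave fibres fainter and more fragmented, which would distort the lengths and junctions you want to measure.

1. Set up separate dishes for each age from several independent cultures. Keep the medium, volume and inoculum the same throughout.

2. On the imaging day, draw off the medium slowly and rinse gently, pipetting against the wall of the dish. Keep the biofilm wet and leave it unfixed.

3. Cover it with 2 µM TOTO-1 for 15 minutes, protected from light. You can omit the formamide equilibration and overnight incubation, since those serve only the hybridisation.

4. Set the contrast on the fibres. Dead cells stain brightly, and settings chosen to suit them can make thin strands disappear.

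5. Collect stacks at positions chosen in advance, so that you don't favour striking fields. Use the same objective, laser power, gain and slice spacing for both ages.

6. Exclude cell bodies and trace the fibres in three dimensions, with one thresholding rule for every image. A flat projection can make strands at different depths appear joined.

7. Calculate fibre length per unit volume and junctions per unit fibre length. Average the fields within each culture, and treat the independent cultures as your replicates when comparing days three and five.

If your colleague wants lasB images from the same batch, grow extra dishes for that purpose. Take all your own length and connectivity measurements from undigested biofilms.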